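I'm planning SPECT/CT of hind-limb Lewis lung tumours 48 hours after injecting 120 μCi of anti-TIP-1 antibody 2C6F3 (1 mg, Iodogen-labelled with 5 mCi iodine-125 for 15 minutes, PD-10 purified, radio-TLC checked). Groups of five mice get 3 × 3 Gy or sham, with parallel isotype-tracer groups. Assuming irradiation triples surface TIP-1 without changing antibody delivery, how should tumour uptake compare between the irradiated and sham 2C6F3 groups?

Your comparison depends on the antibody still binding after labelling. Iodogen can oxidise methionine or iodinate a tyrosine in the binding site, and radio-TLC would reveal neither. However, 5 mCi of carrier-free iodine-125 is roughly 2.3 nmol, against 6.7 nmol of IgG, giving at most about one iodine per three antibodies, spread over many tyrosines. Fifteen minutes of Iodogen is also fairly mild. Erasing the difference would require losing most of the binding activity, which is unlikely, while a modest loss would only reduce contrast. A cell-binding assay with excess cold antibody would give you the immunoreactive fraction.

The next question is whether uptake can follow antigen abundance. Each mouse receives roughly 25 to 35 μg, or about 200 pmol, which might deliver around 10 to 20 pmol per gram of tumour. If sham tumours already had enough TIP-1 to capture everything arriving, tripling it would add little. That would take roughly 100,000 accessible sites per cell or more, with tight binding. TIP-1 is mainly intracellular, with low surface display before irradiation, so I would expect extra sites to increase retention, although perhaps less than proportionally.

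Nonspecific signal will more certainly compress the ratio. At 48 hours, plenty of IgG remains in the blood and tumour interstitium, and this component does not triple. As an illustration, if half the sham signal is specific, tripling that half only doubles total uptake.

I would expect higher uptake in the irradiated 2C6F3 group, by less than threefold in total, with roughly 1.5 to 2.5 times sham a reasonable guess. With delivery unchanged, the two isotype groups should be similar and lower. Subtract the matching isotype uptake, in percent injected dose per gram, from each 2C6F3 group. That specific component should come closer to threefold, and its increase would support radiation-induced TIP-1 targeting.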